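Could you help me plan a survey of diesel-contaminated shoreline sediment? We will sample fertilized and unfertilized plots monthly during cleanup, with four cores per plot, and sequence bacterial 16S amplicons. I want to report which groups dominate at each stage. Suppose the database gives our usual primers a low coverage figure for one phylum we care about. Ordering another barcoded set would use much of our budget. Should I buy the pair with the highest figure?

Amplicon reads come from templates multiplying together in one tube, so a group's share depends on how well it amplifies relative to the others. Your coverage figure counts database sequences that pass a cutoff. It can flag real losses, especially from 3′ mismatches, yet it can also point the wrong way. In forest soil at 53°C annealing, 967f/1391r overrepresents Bacteroidetes against qPCR despite poor predicted coverage. Your sediment may or may not hold a similar surprise, so check before buying.

1. Shortlist your current pair and some alternatives, including 341f/785r, a good default candidate for soils.

2. Count total mismatches for each group. Also calculate PrimerProspector's score: 0.40 × non-3′ mismatches + 1.00 × 3′ mismatches + 1.00 × non-3′ gaps + 3.00 × 3′ gaps, plus 3.00 for a mismatched last base. Lower is better. The methods predict different gaps, and the simple count can resemble sequencing more closely.

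3. Sequence a few replicated extracts from both treatments with your current primers.

4. Run qPCR on that same DNA for total bacteria, the dominant groups and every group either score flags. You can use EUB338f/EUB518r and Bact1369f/Prok1492r for totals, with plasmid standards from 10³ to 10⁸ copies per μL.

5. Divide each group's copies by total copies and compare the result with its read share. This is the deciding step, and a surplus beyond replicate variation matters as much as a shortfall.

If the important groups agree, keep your primers. If one differs, run a mock community of known composition through both methods. Should qPCR miss that composition, replace the qPCR primers and repeat the comparison. Should sequencing miss it, try small orders of the alternatives on the same extracts, and buy the set that best combines qPCR agreement, richness at equal depth and few organelle reads.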